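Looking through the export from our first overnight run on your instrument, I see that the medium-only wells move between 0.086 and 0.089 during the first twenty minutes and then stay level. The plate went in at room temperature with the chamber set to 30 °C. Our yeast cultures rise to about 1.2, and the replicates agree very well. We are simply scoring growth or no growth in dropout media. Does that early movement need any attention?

No, that movement needs no attention, and you can score the run as it stands. A shift of 0.003 is tiny beside cultures that reach about 1.2, and the level blanks afterward and the close replicates are what you want to see. The timing fits the plate warming from room temperature to 30 °C, which can cause slight optical changes or briefly mist the lid.

For scoring, subtract the average of the medium-only wells after the first twenty minutes, and apply one cutoff at the same time point across the plate. A corrected OD of about 0.2 is a reasonable choice, provided it sits clearly above a strain known not to grow in that dropout medium. Such strains can divide a few times on stored or carried-over nutrients, so a small rise that soon stops usually counts as no growth. If a well is borderline, repeat it with washed cells and read it at 48 hours.

You can keep the same settings for your next run.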